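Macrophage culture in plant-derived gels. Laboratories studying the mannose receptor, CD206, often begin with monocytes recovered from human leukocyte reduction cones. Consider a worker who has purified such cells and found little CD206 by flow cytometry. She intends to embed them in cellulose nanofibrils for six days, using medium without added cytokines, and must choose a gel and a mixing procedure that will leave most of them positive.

Choose phosphorylated fibrils. Ordinary anionic gel is generally carboxylated and gives only about half as many positive cells at comparable stiffness and substitution, while sulfated gel gives fewer still. Negative charge alone is thus a poor guide. Begin with sterile 0.5% gel and preserve its concentration by adding one part 10× PBS to 19 parts gel, then one part concentrated cells to 20 parts of the mixture. Overlay with medium. Because few donors and only one phosphorylated material support this choice, verify every supply against same-donor unstimulated and M-CSF/IL-4 controls.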